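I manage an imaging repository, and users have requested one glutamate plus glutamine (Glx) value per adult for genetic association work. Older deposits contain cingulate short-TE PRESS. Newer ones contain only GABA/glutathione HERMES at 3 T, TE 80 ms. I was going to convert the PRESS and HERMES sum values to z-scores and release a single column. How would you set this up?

Release separate PRESS, GABA difference and sum columns, and tell users never to pool them. Z-scoring aligns scales but cannot reorder people, and neither HERMES measure ranks adults dependably like PRESS. Although the sum keeps all transients unsubtracted, its Glx commonly has the higher coefficient of variation of the two and can carry linewidth effects. Label PRESS primary, difference exploratory and sum for sensitivity checks. Evidence across sites is inconsistent, so compute SD/mean and linewidth correlations per scanner, and distribute those checks with the data.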